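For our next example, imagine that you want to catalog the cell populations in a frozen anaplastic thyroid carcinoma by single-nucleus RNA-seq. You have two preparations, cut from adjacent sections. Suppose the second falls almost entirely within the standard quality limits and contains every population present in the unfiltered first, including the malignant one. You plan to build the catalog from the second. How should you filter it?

The diagnosis should make you pause. In some anaplastic thyroid tumors, the bulk of the nuclei gather in a cluster rich in mitochondrial transcripts. It includes epithelial-derived nuclei that are probably malignant and can be hard to find anywhere else. Cut at 5% in such a sample and you may throw away much of the cancer. That is when you would raise the ceiling and identify the nuclei before rejecting them.

Now look at what we have on the board. Our second preparation already sits within the standard limits, and it recovers everything seen in the neighboring tissue. Notice that the comparison is with the unfiltered first preparation. Two strictly filtered datasets could agree simply because both had lost the same population. Ours agree with nothing taken away, and the malignant cells are there among the clean nuclei.

A strict threshold therefore costs us no cell type. Correct the ambient RNA, remove doublets, apply your usual gene and count thresholds, and cut at 5% mitochondrial counts. Then go ahead and build the catalog.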